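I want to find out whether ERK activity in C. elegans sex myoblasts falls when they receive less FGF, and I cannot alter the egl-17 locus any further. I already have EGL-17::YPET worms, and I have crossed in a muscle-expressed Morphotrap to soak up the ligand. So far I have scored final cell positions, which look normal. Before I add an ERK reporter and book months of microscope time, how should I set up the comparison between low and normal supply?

First establish that you have a low-supply condition. Morphotrap works for Wnt in worms but can fail to capture visible EGL-17::YPET, for unknown reasons. An unchanged ERK signal could then simply mean that you removed nothing. Use the ligand's own receptor as the sink.

1. Choose EGL-15(5A), the isoform that EGL-17 requires. The 5B isoform serves the other FGF, LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. This puts the receptor and a separately translated membrane marker in body wall muscle, which normally accumulates no ligand.
3. Insert a single copy at a safe harbour with Cas9 and a self-excising cassette. Cross in your tagged ligand and Phlh-8>2x mTurquoise2::PH to outline the myoblasts.
4. Confirm capture on a spinning disk before interpreting anything else. Muscles near the source should show ligand only when the sink is present. Subtract gut autofluorescence using 445 nm excitation and emission near 642 nm. Capture is established for mNeonGreen-tagged ligand and should not depend on the tag, but check yours.
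5. Score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, mostly too far posteriorly.
6. Measure depletion only in correctly positioned cells of both genotypes, because a distant cell may take up less ligand through distance alone. Quantify signal within each outline in a z-projection, ideally with a photon-counting camera. Compare matched stages with a Mann–Whitney test, expecting reductions at the one-cell and eight-cell stages.

Also inspect the muscles, since an intact receptor might signal or bind other ligands. Once capture and depletion are confirmed, compare ERK in cells matched for position and stage. The sink only lowers the supply, so persistent ERK activity would not show independence from FGF.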